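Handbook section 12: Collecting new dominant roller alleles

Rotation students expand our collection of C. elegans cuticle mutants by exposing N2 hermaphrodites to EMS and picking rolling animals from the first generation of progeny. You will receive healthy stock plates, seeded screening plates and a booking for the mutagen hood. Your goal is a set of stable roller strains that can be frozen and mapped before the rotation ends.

1. Hatch bleached eggs without food, because synchrony excludes older worms.
2. Feed for 16–24 hours at 20°C and give EMS at L2. Lesions can take several divisions to become mutations, so treating adults, and probably late L4s, yields apparently mosaic rollers that do not breed true.
3. Distribute parents widely and count one line per plate. Siblings can share a mutation, although clusters are usually small.
4. Confirm that each roller has rolling progeny. Evidence for the best larval stage is thin, so treat earlier if many fail.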